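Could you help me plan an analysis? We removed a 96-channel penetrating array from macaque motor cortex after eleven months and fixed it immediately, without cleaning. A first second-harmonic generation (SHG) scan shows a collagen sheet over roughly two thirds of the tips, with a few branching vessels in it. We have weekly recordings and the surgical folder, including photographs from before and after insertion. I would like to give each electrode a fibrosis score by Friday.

Establish where that sheet came from before you score it. Normal pia contains fibrillar collagen and gives SHG signal just as scar does. It can come away during removal and cover tips that sat in cortex, so your whole sheet could be wrongly counted as fibrosis. Masking the vessels would leave the collagenous membrane in the score and discard your best landmarks.

1. Keep the array uncleaned and collect tiled SHG stacks across all of it. Use side views to locate tissue at the base, shanks and tips.

2. Trace the vessel walls in the view facing the tips.

3. Use the photograph of the inserted array to place the electrode grid on the pre-insertion photograph. Mirror your traces, since you imaged from below, and overlay them. This is the decisive comparison: matching vessel paths indicate original pia. Check that shifted or rotated overlays fit worse.

4. Examine recordings from the matched electrodes, because those tips either never pierced the pia or were covered later. Large spikes support penetration, with pia displaced at removal. Include the final weeks, since meningeal growth can gradually lift an array. Poor recordings leave the question open.

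5. Look separately for new growth. Your prompt fixation allows a nuclear stain. Highly cellular, collagenous tissue extending from the base along the shanks, without clear vessels, suggests encapsulation but does not prove it.

6. Report adherent tissue per electrode as pial, probably fibrotic or unresolved. Exclude pia from fibrosis scores, and check your conclusions with and without the unresolved electrodes.

Vessel matching rests on very little evidence, so take the overlay checks seriously. A match also allows for scar alongside the pia. If the photographs prove unusable, report collagen-rich adherent tissue whose origin and position in vivo are undetermined.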